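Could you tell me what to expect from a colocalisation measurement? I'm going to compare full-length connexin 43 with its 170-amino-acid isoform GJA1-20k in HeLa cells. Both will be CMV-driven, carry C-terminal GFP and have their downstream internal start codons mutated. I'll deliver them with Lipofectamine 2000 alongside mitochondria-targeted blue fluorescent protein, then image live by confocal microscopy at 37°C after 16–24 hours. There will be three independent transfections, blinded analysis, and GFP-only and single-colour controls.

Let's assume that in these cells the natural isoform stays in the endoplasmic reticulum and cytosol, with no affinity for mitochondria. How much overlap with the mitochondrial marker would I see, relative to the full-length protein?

You should see little overlap for either protein, with no convincing mitochondrial enrichment of GJA1-20k over full-length connexin 43. The isoform should give a reticular pattern over a diffuse cytosolic signal. The full-length protein should appear in the endoplasmic reticulum, Golgi, vesicles and plaques between neighbouring expressing cells. Neither should trace the blue tubules.

The measured overlap won't be zero. Confocal resolution is roughly 250 nm laterally and 600–800 nm axially, so cytosol and endoplasmic reticulum beside a mitochondrion contribute to its pixels. A widely spread protein can therefore score somewhat higher than one concentrated in plaques and vesicles, especially if you measure the fraction of mitochondrial signal covered by green. Your GFP-only control shows how much overlap arises without targeting, and the isoform should lie near that baseline.

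The main thing to consider is whether the engineered version could behave differently from the natural one. To change the answer, the tag, mutations or overexpression would have to create a mitochondrial affinity that the protein otherwise lacks. That is unlikely here. GFP has no mitochondrial targeting signal, and placing it at the C terminus leaves the isoform's hydrophobic N terminus exposed as usual. Conservative substitutions of internal methionines are also unlikely to create one. Strong CMV expression is more likely to add cytosolic signal or bright aggregates than to coat mitochondria, and both constructs share the promoter and tag.

Your single-colour controls cover bleed-through, while live imaging avoids redistribution during fixation. Calculate Pearson's coefficient within the cytoplasm of each cell, excluding the nucleus and empty background, and treat the three transfections as your replicates. Expect low values for both constructs, with line scans showing no consistent green peak where they cross a mitochondrion.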